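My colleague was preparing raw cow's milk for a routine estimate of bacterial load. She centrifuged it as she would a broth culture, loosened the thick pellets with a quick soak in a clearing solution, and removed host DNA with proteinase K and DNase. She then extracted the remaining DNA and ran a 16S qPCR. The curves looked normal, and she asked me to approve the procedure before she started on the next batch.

I would change the order. Unlike broth, milk is full of casein, which her first spin compacted around the bacteria. Her clearing solution was EDTA, a sensible reagent, but having enough of it in the tube does not make a quick soak equal to treating the milk. Some casein probably survives to interfere with proteinase K. Curves can look normal while arriving close to two cycles late, a three- to fourfold loss.

She should first stir 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE into 45 mL of milk, and only then centrifuge for 20 minutes at 13,000 × g and 4 °C. The pellet should enter host depletion free of clots.

She should not combine the new Ct values with her old ones, since the change could resemble a rise in load. The supporting evidence is narrow and does not separate timing from dose or contact time. Running both versions on replicate portions of one milk, with blanks and diluted templates, will show what she gains.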